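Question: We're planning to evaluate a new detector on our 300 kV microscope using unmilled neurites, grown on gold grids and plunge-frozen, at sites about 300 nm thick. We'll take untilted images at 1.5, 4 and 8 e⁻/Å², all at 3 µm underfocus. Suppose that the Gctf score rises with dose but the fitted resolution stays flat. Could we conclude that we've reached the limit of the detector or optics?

Best answer: Your test object has considerable depth, and that stays the same in every condition. A plateau with increasing signal suggests that something other than noise is limiting, but doesn't say what. An object can impose its own limit when its layers produce offset patterns, whose fine structure averages away before reaching any detector.

A neurite and its surrounding ice supply such layers, spread here over 300 nm of defocus. They could erase the outer Thon rings on a flawless instrument, so you would risk underrating a good detector.

Your supposed result is just what FIB-milled lamellae give. From about 1 to 9 e⁻/Å², confidence grows while fitted resolution stays roughly level and tracks local thickness, probably because of that defocus spread. I'd suspect the same of neurites, but it needs checking. Hold dose and defocus constant and add thinner sites, ideally below about 180 nm, by finding finer processes in thin ice or by milling cell bodies. Measure each site's thickness in a tomogram and plot fitted resolution against it. If the fits extend as the specimen thins, the plateau wasn't your hardware's limit, and thinner specimens are the way to get past it.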